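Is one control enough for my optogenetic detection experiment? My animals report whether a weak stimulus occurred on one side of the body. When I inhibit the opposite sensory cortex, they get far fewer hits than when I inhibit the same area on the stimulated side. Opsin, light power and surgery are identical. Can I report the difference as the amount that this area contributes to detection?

Best answer: That difference may be badly inflated. Inhibiting one hemisphere can tilt the decision itself, probably by unbalancing competing downstream circuits. Contralateral inhibition favours "no" and ipsilateral inhibition favours "yes", so your subtraction adds two biases together.

Add trials that inhibit both sides simultaneously, interleaved with contralateral, ipsilateral, off-brain light and laser-off trials. Keep the light per site equal, confirm suppression by recording, and run every condition at every amplitude, including zero.

For each condition, fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))), where b0 is bias and b1 is sensitivity. Use laser-off trials as the reference throughout. Imbalance shows up as opposite unilateral shifts in b0 and false alarms that disappear with bilateral inhibition. If you see that cancellation, the remaining bilateral drop in b1 estimates the sensory contribution. Expect it to be much more modest than your present comparison suggests.

The support comes from small experiments on passive whisker detection, and other labs report mixed results, so verify cancellation in your own animals.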